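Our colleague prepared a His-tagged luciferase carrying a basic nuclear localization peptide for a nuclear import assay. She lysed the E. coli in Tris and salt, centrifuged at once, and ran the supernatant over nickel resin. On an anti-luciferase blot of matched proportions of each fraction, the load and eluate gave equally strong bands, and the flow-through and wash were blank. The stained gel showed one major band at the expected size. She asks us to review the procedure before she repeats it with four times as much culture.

Scale the resin volume with the culture and keep the procedure as it is. Four times the lysate calls for about four times the resin, with wash and elution volumes increased to match.

A basic peptide does give a reviewer reason to look at capture. Soluble fusions of this kind sometimes bind nickel weakly, possibly through masking of the tag, and then appear in the unbound fractions while contaminants dominate the eluate. In that situation, a 15–18 hour room-temperature incubation of crude lysate with 0.2% sarkosyl is worth trying, with the detergent also present at elution.

Her blot rules that loss out. The flow-through and wash contain no detectable target, and the eluate accounts for what she loaded. The tag is evidently accessible. A night in warm detergent would expose the luciferase to proteolysis and inactivation with almost nothing left to recover.

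She should again work cold, load promptly and exchange the pooled fractions into storage buffer. Saving each fraction and measuring light output per milligram will confirm that the larger batch matches the first.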